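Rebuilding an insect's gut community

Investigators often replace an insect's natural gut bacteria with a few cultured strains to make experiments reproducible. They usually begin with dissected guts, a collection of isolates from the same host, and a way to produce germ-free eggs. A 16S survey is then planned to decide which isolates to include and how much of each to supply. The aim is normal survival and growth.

The survey should use DNA by default. RNA seems attractive because DNA persists in dead cells, but rRNA content varies among taxa and growth states, while an inoculum is measured in cells. An RNA profile may overstate the dominant taxon, understate the rest, or rank a different taxon first. Ratios can matter as much as membership: strains that support a host in DNA-based proportions can depress survival below germ-free levels in RNA-based proportions.

Extract DNA from replicate gut pools by bead beating, sequence 16S, and match the main genera to isolates. Calculate each share as follows:

Share = member's mean relative abundance ÷ sum of the means for all chosen members.

Add members if the leader's share far exceeds its surveyed range. Mix separately grown strains by share at equal viable density in nutrient-free buffer, taking the total dose from plate counts of the natural food.

DNA has its own copy-number bias, and the evidence is narrow and inconsistent across laboratories. Validate each recipe by measuring survival and weight in replicate dishes against both natural-community and germ-free controls.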